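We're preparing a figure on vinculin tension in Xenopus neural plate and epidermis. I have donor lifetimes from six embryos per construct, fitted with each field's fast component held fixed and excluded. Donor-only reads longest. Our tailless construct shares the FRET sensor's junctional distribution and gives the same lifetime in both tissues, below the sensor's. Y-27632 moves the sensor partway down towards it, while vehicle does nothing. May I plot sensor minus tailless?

Yes, go ahead. Subtraction misleads when a truncated construct is misplaced, varies between regions, or reads longer than its sensor, as can happen at the nuclear envelope in mouse embryos. Your control has the usual shorter lifetime, and relaxation brings the sensor closer to it. With matching localisation and regional stability, that makes it a usable baseline. Your fitting has also already set aside the likely autofluorescence.

Average the junctions within each embryo and tissue. For each sensor embryo, calculate Δτ = τ(sensor) − mean τ(tailless), using the tailless embryos' mean for that tissue. Plot those values, and include the uncertainty of the tailless mean in any confidence interval. To compare neural plate with epidermis, pair the measurements wherever both came from one embryo. A larger Δτ means more tension across vinculin.

The partial response to Y-27632 is no obstacle, since the drug plausibly leaves some contractility. Show it beside the vehicle and donor-only values so that readers can judge the baseline. Label the axis as a lifetime difference, because converting to piconewtons would need a separate calibration.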